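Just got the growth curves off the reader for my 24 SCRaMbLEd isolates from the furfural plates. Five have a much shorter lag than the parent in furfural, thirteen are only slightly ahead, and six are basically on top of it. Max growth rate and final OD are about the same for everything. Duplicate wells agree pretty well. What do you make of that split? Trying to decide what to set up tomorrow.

The five are your real candidates, and my best bet is that they detoxify furfural faster. Yeast mostly sits in lag while reducing furfural to the less toxic furfuryl alcohol, then grows fairly normally, so quicker conversion would shorten lag without changing rate or final OD. The thirteen may have small gains, but slight differences in inoculum give the same picture. The six probably just escaped the plate selection.

The main alternative, even for the five, is that they started with more live cells or fresher precultures. Duplicate wells from one preculture would share that bias. Check the starting ODs and plate map today, because furfural is volatile and winners clustered along an edge would be suspicious.

Tomorrow, streak out the five, the best two or three of the middle group, and the parent. If they still carry Cre, use this step to start isolating colonies that have lost it, since leaky activity can cause further rearrangements. Freeze all 24 first. Then grow three colonies of each to the same stage and inoculate at OD600 0.1 with no furfural, your current dose, and about 1.5 times that dose. Use freshly diluted furfural, scatter the positions, fill the outer wells with medium and seal the plate. Keep the furfural-free wells on a separate plate if you can.

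Compare the extra lag that furfural causes in each strain. A truly tolerant isolate should be delayed less than the parent, usually with a wider gap at the higher dose. One that is equally far ahead without furfural is simply a quick starter. If all the advantages vanish, reselect from the induced pool through a few liquid passages in furfural, which favours short lag directly.

For those that hold up, follow furfural disappearance by HPLC to test the detoxification idea, and sequence the best. PCRTag them first, as isolates from one induction could be siblings, and add PCR across loxPsym sites to catch inversions. Unless you also selected for a reporter of Cre activity, many of the 24 may be unrearranged even if your uninduced plates were blank, because induction favours cells that escape recombination. If PCR and sequencing show few rearrangements, add such a reporter to your next selection.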